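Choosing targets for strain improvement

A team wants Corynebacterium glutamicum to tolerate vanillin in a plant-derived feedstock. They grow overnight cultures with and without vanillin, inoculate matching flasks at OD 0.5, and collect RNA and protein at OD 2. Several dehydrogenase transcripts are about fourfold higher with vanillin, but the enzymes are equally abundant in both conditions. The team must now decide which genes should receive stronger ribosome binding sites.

That decision assumes the extra transcripts are poorly translated, which these samples cannot establish. Bacterial mRNA is replaced within minutes, while most proteins persist until growth dilutes them. The control may simply have inherited the enzymes. Metabolites accumulating in an untreated overnight can induce the treatment's own targets, while a treated overnight may clear the additive and relax. Matching the media therefore offers no guarantee.

Begin by dividing starting density by harvest density to obtain the inherited fraction, f. Here it is 0.25.

Next, predict the treated-to-control ratio of a stable protein:

[fT + (1 − f)r] / [fC + (1 − f)]

The mRNA ratio r is assumed constant. T and C are the treated and control inoculum levels, relative to steadily growing controls. With r = 4, hypothetical values of T = 1 and C = 10 give exactly 1, although translation is normal.

The decisive step is to measure the enzymes in both inocula separately. Stationary-phase RNA or protein profiles from each medium are a weaker alternative. General stress markers can support carryover, but their absence does not exclude it, since these enzymes may respond to specific metabolites.

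Then inspect abundance. Hidden induction predicts plentiful enzyme in both conditions despite scarce control mRNA. If isobaric labels were used, allow for ratio compression by standardizing RNA and protein log ratios separately.

Finally, harvest after more growth, ideally from exponential precultures. Bringing the control's inherited excess below 10% takes log2[(C − 1)/0.1] doublings, about seven in this illustration. Evidence for this explanation is circumstantial, so check whether protein ratios actually move toward transcript ratios.

Meanwhile, postpone the redesign and report transcript induction without a detectable protein difference after two doublings, possibly through carryover. Post-transcriptional regulation becomes the better explanation if the gap survives dilution, the enzyme is short-lived, or the measured inocula cannot explain it.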